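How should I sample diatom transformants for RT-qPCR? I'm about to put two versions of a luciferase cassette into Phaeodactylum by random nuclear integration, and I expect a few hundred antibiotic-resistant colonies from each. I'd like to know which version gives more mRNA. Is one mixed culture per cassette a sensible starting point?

Most people would simply pool the colonies. In Chlamydomonas, though, limited evidence shows that RT-qPCR on mostly non-expressing pools can miss construct differences, which is reason to check your diatom.

Expression frequencies vary between labs, so test 96 random clones per cassette for luciferase against untransformed cells. If most are positive for both, try mixed cultures. Otherwise, or if activity differs while mRNA doesn't, first try pooling each cassette's five brightest clones from equally sized screens, retesting them before extracting RNA. Describe that result as a comparison of top expressers, and give the positive fractions separately.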